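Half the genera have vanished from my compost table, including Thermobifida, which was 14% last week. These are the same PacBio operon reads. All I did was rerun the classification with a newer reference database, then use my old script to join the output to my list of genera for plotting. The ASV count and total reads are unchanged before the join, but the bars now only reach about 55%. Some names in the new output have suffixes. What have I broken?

Almost certainly only the join is broken. The new database uses names that aren't in your old list, so about 45% of the reads are being dropped. The suffixes suggest GTDB, which splits genera into groups such as Bacillus_A.

Find the ASV IDs that were Thermobifida last week and look at their new taxonomy before the join:

- If the name has a suffix or has changed entirely, update your list from the new output.
- If it looks identical, check for a g__ prefix, stray spaces or a join that also uses higher ranks, since Actinobacteriota may now be Actinomycetota.
- If the genus is blank, check that the new reference covers whole operons and includes Thermobifida, and that the confidence threshold is unchanged. Use the old database until that's resolved.

To fix the script, left join from the abundance table, label missing genera "Unclassified" and pool anything outside your list as "Other". Add a check that read totals match before and after, and that every bar sums to 100%. An anti-join sorted by abundance will show everything you were losing.

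Keep the suffixes in your data, because they mark distinct genera, and record the database release. Matching old and new assignments by ASV ID gives you a reusable lookup for comparing with last week's plots.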